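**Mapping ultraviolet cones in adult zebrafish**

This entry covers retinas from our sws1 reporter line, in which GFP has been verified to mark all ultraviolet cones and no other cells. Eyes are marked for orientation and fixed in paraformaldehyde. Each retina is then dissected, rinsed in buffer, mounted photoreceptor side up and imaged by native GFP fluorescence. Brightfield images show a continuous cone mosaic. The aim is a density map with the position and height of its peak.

1. Count the fluorescent cones directly in these mounts. Labelled counts become suspect after wholemount in situ hybridization, whose harsh treatment appears to remove photoreceptors, and densities are then better taken from an unhybridized eye. These retinas were only fixed, rinsed and mounted, so a separate counting preparation is unnecessary.

2. Place about 200 optical fractionator sites on a regular grid with a random start. This covers the whole retina and prevents you from favouring attractive fields.

3. Use the same inclusion and exclusion edges in every frame, so that cells on a boundary do not inflate the count.

4. Aim for a coefficient of error below 0.1, and tighten the grid where cones are most crowded, because a coarse grid can miss a narrow peak.

5. Divide each tally by frame area in mm². Each GFP cell is one ultraviolet cone, so no conversion is needed.

6. Smooth with a Gaussian kernel matched to the grid spacing to reduce sampling noise, and report the peak's position and height from the resulting map.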